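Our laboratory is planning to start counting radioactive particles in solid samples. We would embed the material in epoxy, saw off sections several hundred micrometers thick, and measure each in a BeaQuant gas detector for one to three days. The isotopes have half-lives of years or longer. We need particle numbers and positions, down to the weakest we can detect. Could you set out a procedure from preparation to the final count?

A hotspot forms wherever the detector registers extra events in its gas, and the image adds those events together whatever produced them. Particles make hotspots, but so do dust, electronics and, in thick epoxy, air pockets at the surface. Counting everything above background can therefore inflate your result. Shifting the section doesn't reveal the pockets, which go along with it, and energy spectra don't appear to help, though that is less certain.

1. Polish to below about 100 µm. This matters most, because pockets then give almost no false spots. The figure is approximate, but regard anything thicker as vulnerable.

2. Clean the surface and record timestamped events for at least a day. Keep the opening hours, which hold much of the useful difference.

3. Overlay an electron microscope image to find spots that coincide with voids. Confirm some particles by elemental mapping, since activity sorbed on minerals can count just as steadily.

4. Select references within that run: a few confirmed particles, including faint ones, a few visible pockets distant from particles, and an intact blank area.

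5. Divide the run into 25 equal bins. For every reference and doubtful spot, plot the counts in each bin divided by that region's total. A constant source scatters around 0.04.

6. Compare the shapes in groups, as single-spot accuracy hasn't been established. On average, long-lived particles are steady, pockets rise for about 4–10 hours and then level off, and dust and electronic artifacts decline. Artifacts of both kinds fluctuate much more than particles.

7. In a thick section, inspect the references before rejecting anything. The rise may come from charge collecting in pockets, but the entire section could be charging, so real grains cannot be assumed flat. If particles or blank also rise, thin the section and measure again. If the pockets rise while both stay flat, omit rising spots as probable pocket artifacts, set aside the fading ones, and count the particles you have confirmed.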